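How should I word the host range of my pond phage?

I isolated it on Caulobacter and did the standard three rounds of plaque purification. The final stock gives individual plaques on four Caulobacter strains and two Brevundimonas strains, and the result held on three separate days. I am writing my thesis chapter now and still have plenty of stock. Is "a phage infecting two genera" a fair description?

The usual practice is to purify three times and credit every plaque to one phage, but that routine can leave two unrelated phages together. If one infects Caulobacter and the other Brevundimonas, you would get exactly your result, however often you repeated it. There is no reliable figure for how common such mixtures are, so test yours.

Send that same stock for sequencing and request all the reads. Assemble de novo and look through every well-covered contig for another phage genome. Mixed bases may reveal close relatives. Also measure heads and complete tails on plenty of intact particles by electron microscopy, checking for distinct size classes.

Should two of each appear, compare tape measure genes. Their length ratio should be near the tail length ratio, giving a tentative match if the tails differ by much more than your measurement scatter.

Then identify plaques from all six strains by genome-specific PCR, including uninfected lawn controls. Confirm both genus assignments, because partial 16S sequences can be ambiguous.

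With one genome, one particle type and matching plaques throughout, your wording is fair. Meanwhile, write that a lysate of unconfirmed purity plaqued on these six strains.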